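A cardiac physiologist would naturally assume that driving cultured heart cells at one rate makes a comparison fairer. But electrical pacing can conceal inherited differences in how long each beat lasts, probably by triggering beats before differences in starting voltage emerge.

Brain imaging has a louder version of the problem. Sensitive calcium indicators let researchers watch rarely firing neurons in the mouse dentate gyrus, but strong expression makes those neurons more excitable and can bring on seizures weeks later.

The mechanisms differ, yet each tool changes the living activity it is meant to reveal.

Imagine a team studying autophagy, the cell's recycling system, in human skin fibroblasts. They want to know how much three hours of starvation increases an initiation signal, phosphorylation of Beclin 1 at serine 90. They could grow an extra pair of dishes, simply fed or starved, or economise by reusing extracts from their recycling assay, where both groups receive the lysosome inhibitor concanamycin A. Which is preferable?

The inhibitor, like the electrode or indicator, is at work in the cells throughout the measurement. Should it switch on initiation, the fed cells would already look hungry, and the team could underrate starvation.

There is a specific reason for suspicion. Bafilomycin A1, which inhibits the same proton pump, induces this phosphorylation in fed human cancer cells at the routine 100 nM for three hours. An antioxidant, N-acetylcysteine, prevents that, so reactive oxygen species are probably involved. Whether concanamycin does likewise in fibroblasts needs checking, by comparing fed cells with and without it. The team should grow the extra dishes, normalise the signal to total Beclin 1, and measure starvation's effect from that inhibitor-free pair.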